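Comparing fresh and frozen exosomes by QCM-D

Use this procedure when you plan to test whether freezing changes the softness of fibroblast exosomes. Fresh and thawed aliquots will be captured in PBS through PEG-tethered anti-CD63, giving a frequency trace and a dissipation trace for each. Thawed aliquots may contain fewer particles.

1. Match tether, buffer, overtone, normalization and particle size, because each affects the readings.
2. Zero both traces just before capture, because offsets distort small shifts.
3. Select one |Δf|, well above noise, that all aliquots reach. ΔD/|Δf| rises about 40% per tenfold drop in |Δf|, so particle loss alone can mimic softening.
4. Skip linear extrapolation to zero, because its intercept varies with the fitting window.
5. Compare ratios at the selected shift, where the shared drift cancels. Report a freezing effect only if they differ there.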